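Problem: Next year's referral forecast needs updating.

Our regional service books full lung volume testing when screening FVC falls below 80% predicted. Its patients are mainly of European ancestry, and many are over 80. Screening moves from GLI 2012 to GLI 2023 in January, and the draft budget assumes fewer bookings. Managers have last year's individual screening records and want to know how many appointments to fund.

Europeans dominate the oldest data behind GLI 2023, even after each ancestry group receives its constant weight. The refitted curve apparently absorbs that imbalance, though the cause is unproven. Its FVC predictions top the former European ones after approximately 78 in women and 91 in men of average height, lowering percentages and potentially adding referrals.

Replace the assumed saving with a recount. Calculate 100 × measured FVC / GLI 2023 prediction for each record, and tally crossings of 80% in both directions by age and sex. Adjust last year's bookings by the net change.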